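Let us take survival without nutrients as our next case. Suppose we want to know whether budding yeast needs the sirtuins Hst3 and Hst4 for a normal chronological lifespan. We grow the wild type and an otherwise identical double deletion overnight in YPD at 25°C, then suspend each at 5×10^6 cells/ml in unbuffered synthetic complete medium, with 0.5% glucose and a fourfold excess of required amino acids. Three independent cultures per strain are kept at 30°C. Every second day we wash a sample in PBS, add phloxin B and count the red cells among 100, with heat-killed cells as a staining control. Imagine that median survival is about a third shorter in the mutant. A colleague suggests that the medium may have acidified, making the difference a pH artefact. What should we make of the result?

We should first ask what acidification would have to do to mislead us. Yeast does acidify unbuffered medium, and acetic acid at low pH can shorten chronological lifespan. However, both strains start in the same medium at the same density, so an acid burden that they share cannot by itself open a gap between them. The mutant would have to produce much more acid, or tolerate the same amount less well.

The first possibility has little room to operate. The acids come largely from glucose metabolism, and we have supplied only 0.5% glucose, a quarter of the usual amount. At this level, cultures acidify much less and consume their fermentation products early, so acid killing is far less prominent than in 2% glucose. The second possibility would be a real consequence of the deletion, since withstanding spent medium is part of surviving in stationary phase. Buffering might lengthen both lifespans, but we have no particular reason to expect it to erase the difference.

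Nor should pH distort the readout, because we wash the cells in PBS before staining. Counting 100 cells gives a sampling error of roughly five percentage points near the median, which is modest beside a shift of a third followed over successive days in three independent cultures.

We therefore take the result at face value. Yeast lacking both Hst3 and Hst4 has a chronological lifespan about a third shorter, and the pair is needed for normal survival under these conditions.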